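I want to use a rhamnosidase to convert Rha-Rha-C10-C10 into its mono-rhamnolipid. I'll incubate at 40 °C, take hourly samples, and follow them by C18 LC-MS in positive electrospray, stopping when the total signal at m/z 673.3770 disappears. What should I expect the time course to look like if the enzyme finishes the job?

It depends on whether your detection step leaves the product alone, since you are putting a breakable molecule through harsh conditions. Wherever that happens, pieces can come off and be replaced or reattached, and the intended compound seems less pure than it is. Chemists meet this when hydrochloric acid, meant to remove a protecting group, also swaps bromine for chlorine on an electron-rich ring, probably by reversing the bromination.

In your case the harsh step is ionisation, and its side product can have the very formula of your substrate. The curve may therefore fall and then level off above zero after digestion is complete. You could blame product inhibition and waste enzyme on a finished reaction.

Electrospray apparently puts rhamnose on as well as taking it off, probably transferring released sugar to intact mono-rhamnolipid. Use your time-zero sample to locate the real substrate, which normally elutes before the product, and integrate m/z 673.3770 only there. Overlay the product trace at m/z 527.3191. A weak heavier signal with the same apex and shape is a suspected artifact, so don't take it for surviving parent. Test that by injecting pure mono-rhamnolipid at your expected final concentration, and stop the digestion when the separate, earlier peak has gone.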